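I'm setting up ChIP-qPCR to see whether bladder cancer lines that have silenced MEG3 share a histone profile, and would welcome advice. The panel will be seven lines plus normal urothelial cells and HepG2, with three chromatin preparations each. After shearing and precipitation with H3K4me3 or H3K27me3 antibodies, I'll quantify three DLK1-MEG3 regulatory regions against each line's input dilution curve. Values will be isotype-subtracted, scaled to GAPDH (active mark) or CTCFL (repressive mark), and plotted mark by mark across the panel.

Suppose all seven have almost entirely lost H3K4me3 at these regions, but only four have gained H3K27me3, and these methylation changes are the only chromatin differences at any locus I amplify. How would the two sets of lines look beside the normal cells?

On the H3K4me3 plot, all seven lines should sit near background, well below the normal urothelial cells wherever those carry the mark. On the H3K27me3 plot, four lines should rise above the normal cells at the affected regions, while the other three stay at about the normal level. You would see a shared loss of the active mark, with two subgroups distinguished by the repressive mark.

Each input dilution curve accounts for the amount of that locus in the line's chromatin, including copy-number differences, and isotype subtraction removes nonspecific recovery. Scaling to GAPDH or CTCFL then adjusts for how efficiently each precipitation worked.

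One might wonder whether using two reference genes, without a total H3 measurement, could distort the picture. That would require nucleosome occupancy, or the marks at the reference genes, to differ between samples. In the case you describe, neither does, since the target methylation changes are the only chromatin differences at any amplified locus. Each reference therefore sets a common scale for its own mark across the panel. The two scales differ, so an H3K4me3 value of 0.5 is not equivalent to an H3K27me3 value of 0.5, but plotting mark by mark never calls for that comparison.

Three preparations should readily reveal a near-complete loss of H3K4me3, and their spread will show how clearly the H3K27me3 gains separate from normal. Relative to normal urothelium, you can describe four lines as having lost H3K4me3 and gained H3K27me3, and three as having lost H3K4me3 alone.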